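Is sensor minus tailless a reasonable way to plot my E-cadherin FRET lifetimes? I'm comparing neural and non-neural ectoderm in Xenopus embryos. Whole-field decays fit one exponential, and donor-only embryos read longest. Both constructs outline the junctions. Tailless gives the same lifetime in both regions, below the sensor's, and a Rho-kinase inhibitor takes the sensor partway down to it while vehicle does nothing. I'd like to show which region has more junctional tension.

Yes, go ahead. Subtraction misleads when a control is mislocalised, varies by region or reads longer than its sensor, as some nuclear envelope controls can in mouse embryos. Yours is a stable junctional control with the usual shorter lifetime, and relaxation moves the sensor towards it. A partial shift is compatible with incomplete inhibition. Your decays also show no separate fast autofluorescence component to remove, so keep the single exponential.

Subtract the tailless mean, average by region within each embryo, and compare across embryos. The larger difference indicates higher relative tension.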